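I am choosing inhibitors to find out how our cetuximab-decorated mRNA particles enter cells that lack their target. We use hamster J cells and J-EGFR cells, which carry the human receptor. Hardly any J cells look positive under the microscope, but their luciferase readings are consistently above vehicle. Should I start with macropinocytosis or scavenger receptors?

First establish whether the target is really absent. Although cetuximab misses mouse EGFR, it probably recognizes the hamster protein, so your screen could end up chasing ordinary targeted entry.

Give both lines vehicle, particles, or particles plus free cetuximab, added an hour ahead and maintained. Titrate from about 80 µg/mL to maximal inhibition, alongside an isotype control. Using normalized, blank-corrected luciferase, calculate (unblocked − blocked)/unblocked for each line. A reproducible cetuximab-specific drop in J cells points to hamster EGFR, which remains unproven without knockdown. Aim your pathway inhibitors at whatever signal survives blocking.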